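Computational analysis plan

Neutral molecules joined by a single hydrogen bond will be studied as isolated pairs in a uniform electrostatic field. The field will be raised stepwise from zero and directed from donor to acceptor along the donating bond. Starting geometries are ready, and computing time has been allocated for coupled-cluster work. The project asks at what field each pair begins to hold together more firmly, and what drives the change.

Measure strength as the binding energy relative to monomers in the same field, and corroborate it with the donor X–H red shift. The H···A separation is unsuitable because it may level off during real strengthening. Its force constant reflects how sharply the well curves, which need not follow how deep it is.

Dimers will be optimized at each field with CCSD/aug-cc-pVTZ, followed by harmonic frequencies. We will retain a single conformer and disable automatic reorientation.

Each monomer will then be optimized at every field with its dipole aligned. This is the essential control, since the field also stabilizes unbound molecules, and a field-free reference would mislabel that gain as binding.

Final energies will come from CCSD(T), with triple- and quadruple-zeta correlation energies extrapolated by (64E₄ − 27E₃)/37. The primary plot will show D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F), which rises with strength. We will state that it includes monomer deformation and reorientation.

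We will assign the donor stretch from atomic displacements and display Δν = ν(F) − ν(0) beside D, together with X–H lengths and isolated-monomer shifts. Bending modes will be excluded because their direction of shift varies between dimers.

A plot of Δν against D will show where the two agree. We anticipate qualitative tracking above about 0.5 V/Å. Close to that value, the frequency may fall while binding hardly changes or dips, so onset will be read from D.

To explain the change, we will run in-field symmetry-adapted perturbation theory, checking its total against the coupled-cluster interaction energy for monomers fixed in their dimer geometries and orientations. Electrostatics should provide about half or more of the attraction, with induction gaining share and dispersion losing it.

These expectations have only coarse, qualitative support and may not extend to liquids. We will locate each onset individually and flag unstable geometries and convergence failures, the latter especially beyond 1.5–2.5 V/Å.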